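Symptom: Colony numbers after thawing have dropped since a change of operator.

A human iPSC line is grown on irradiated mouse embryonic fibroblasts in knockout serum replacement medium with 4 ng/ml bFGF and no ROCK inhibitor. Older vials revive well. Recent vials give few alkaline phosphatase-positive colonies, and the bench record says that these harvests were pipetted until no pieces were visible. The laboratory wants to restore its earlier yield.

The instinctive fix is to pipette less and freeze intact clumps, and here that is correct. Clumps can yield fewer colonies than Accutase single cells when a line is adapted to human mesenchymal feeders without bFGF, where adding the factor also hinders recovery. This line grows on mouse fibroblasts, so that exception gives no reason to change standard practice. Lift the colonies with collagenase, keep the fragments whole and freeze them in DMSO as before. Retain bFGF after thawing, because cells on mouse feeders need it to remain undifferentiated.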